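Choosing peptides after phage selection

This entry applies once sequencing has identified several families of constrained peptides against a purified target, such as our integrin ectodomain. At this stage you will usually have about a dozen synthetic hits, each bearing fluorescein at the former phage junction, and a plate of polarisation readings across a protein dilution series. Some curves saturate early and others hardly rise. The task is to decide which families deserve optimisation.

Such data arise because people put the dye where the phage was, assuming that end can carry anything. A dye can nevertheless weaken binding there, enough to make the best hit look micromolar. Support for this is limited and its frequency is unknown, so check directly.

1. Obtain every hit unlabelled and, where affordable, labelled separately at each terminus. One conjugate cannot distinguish poor binding from dye interference.

2. Titrate target into about 1 nM conjugate. To allow for depletion, fit anisotropy to f = [S − √(S² − 4RL)]/(2L), with bound fraction f, total target R, total conjugate L and S = R + L + Kd. Large differences between termini point to the label.

3. Rank the unlabelled peptides by surface plasmon resonance, because this removes the dye from the decision. If you need only a ranking, this step suffices.

4. Discard a family only after weak unlabelled binding, since a wrongly rejected family is rarely revisited.

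5. Choose tracers within a few-fold of the unlabelled Kd, and retest after adding any cargo, because each attachment can behave differently.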